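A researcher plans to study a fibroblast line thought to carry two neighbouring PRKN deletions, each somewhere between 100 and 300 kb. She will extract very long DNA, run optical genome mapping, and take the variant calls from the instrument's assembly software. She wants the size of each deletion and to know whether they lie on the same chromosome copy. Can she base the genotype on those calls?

Assign each deletion to an assembled allele map, because this determines whether the line retains a copy of PRKN free of both. Optical mapping detects deletions of this size and can show that they lie on opposite alleles.

Concern about a missing second deletion arises when long sequencing reads are analysed with default Sniffles. Its coverage filter can remove the larger event and leave an apparent carrier, which is why such data need a relaxed second run and a depth plot. Here the calls come from label patterns on long DNA molecules. Sniffles never handles the data, and the ordinary mapping procedure applies.

1. Extract the DNA gently, then label and image it. Check that molecule length, label density and coverage meet the platform's specifications, since phasing depends on long, well-labelled molecules.
2. Run the haplotype-aware assembly and align the resulting maps to the human reference.
3. Locate each deletion in PRKN. Its size is the reference distance between the flanking aligned labels minus the corresponding distance in the sample.
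4. View the molecules supporting each call, paying attention to those that extend across both sites.
5. Read the phase. If one map carries only the first deletion and the other only the second, they are on opposite alleles. If one map carries both and the other matches the reference, they are on the same allele.
6. Record each size, the label intervals containing its breakpoints, the genes and exons it overlaps, and its allele. Intervals are appropriate because the method reads label positions and not individual bases.

These steps supply both the sizes and the phase. The researcher should proceed as planned and report the genotype from the optical mapping calls.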